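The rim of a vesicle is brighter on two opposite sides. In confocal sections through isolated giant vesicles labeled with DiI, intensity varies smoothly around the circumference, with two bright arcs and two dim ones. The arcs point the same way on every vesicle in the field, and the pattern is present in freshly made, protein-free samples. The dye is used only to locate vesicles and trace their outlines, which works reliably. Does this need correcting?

No. This is the normal polarization effect for DiI, and it needs no correction for locating vesicles and tracing their outlines.

The dye sits with its absorption dipole roughly parallel to the membrane surface, and the confocal laser is linearly polarized. Excitation is strongest where the rim runs parallel to the polarization and weakest where it runs perpendicular, giving two bright arcs and two dim ones. The microscope sets that direction, which is why every vesicle shows the same orientation. Lipid domains would point in different directions on different vesicles and usually have sharper edges.

Carry on with your current settings, keeping the dim arcs comfortably above background and the bright ones below saturation. It would only matter if you later measured intensity around the rim, in which case you could compare regions at the same angle or use a quarter-wave plate to make the excitation circularly polarized.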